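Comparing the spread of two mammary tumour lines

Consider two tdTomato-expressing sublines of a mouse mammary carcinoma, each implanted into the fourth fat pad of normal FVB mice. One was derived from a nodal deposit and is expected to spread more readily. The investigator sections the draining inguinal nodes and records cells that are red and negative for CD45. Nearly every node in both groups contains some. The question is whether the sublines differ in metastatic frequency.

These counts cannot settle the question. Follicular dendritic cells, themselves CD45-negative, gather tumour-derived tdTomato with or without metastasis, making different lines look alike. Take nodes from mice with equally sized primaries, and stain for IgD to delineate follicles and CD21/35 to show the dendritic networks. Disregard lacy fluorescence that coincides with those networks. Score blind, accepting only whole, nucleated, reporter-filled cells that lack both markers, and ignore speckled macrophages. As the evidence rests on a single model, measure the disregarded area too, which shows how far it would have inflated your scores.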